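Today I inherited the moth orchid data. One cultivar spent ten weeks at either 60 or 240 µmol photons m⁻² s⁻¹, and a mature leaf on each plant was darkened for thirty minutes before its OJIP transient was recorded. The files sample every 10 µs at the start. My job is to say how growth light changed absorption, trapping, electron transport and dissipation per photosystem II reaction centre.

I cannot take the usual JIP-test fluxes at face value, because they assume isolated photosystems. If the dim-grown leaves share excitation more, their flattened initial rise will understate all four fluxes and could even invert the comparison.

I will extract F50, F100 and F300, named for their times in microseconds, along with FJ at 2 ms and the maximum Fm. These give VJ = (FJ − F50)/(Fm − F50) and the measured rise W = (F100 − F50)/(FJ − F50). Without sharing, I would expect WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). The curvature follows as C = (WE − W)/[VJ × W × (1 − WE)].

Each leaf's four standard fluxes, calculated from the F50 origin, then get multiplied by that leaf's 1 + C. After inspecting negative or extreme values, I will compare connectivity, p = C/(C + VJ), and test corrected and uncorrected fluxes side by side.

If they disagree, I will call the finding model-dependent. Evidence for this correction is narrow, so I also want to see which version matches chlorophyll content and CO₂ uptake per absorbed photon.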